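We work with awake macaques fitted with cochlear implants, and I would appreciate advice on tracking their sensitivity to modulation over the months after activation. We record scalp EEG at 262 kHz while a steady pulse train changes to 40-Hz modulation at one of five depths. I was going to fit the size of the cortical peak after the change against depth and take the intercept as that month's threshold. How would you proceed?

Test the 40-Hz steady-state response during the modulation instead. In implanted humans, the change peak usually vanishes below full depth despite continued encoding, making intercepts inflated or indeterminate. That evidence may not transfer to macaques, so compare both responses in each animal.

Interpolate across pulse artifacts before filtering. Next, record full-depth modulation at 34, 37, 40 and 43 Hz, and divide the slope of unwrapped phase lag, in degrees per hertz, by 360. A delay near zero means artifact, whereas human neural delays are 0.030–0.050 seconds, and yours may differ. Once the signal proves neural, run Hotelling's T² on the 40-Hz coefficients and report each month's shallowest significant depth as an upper bound.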